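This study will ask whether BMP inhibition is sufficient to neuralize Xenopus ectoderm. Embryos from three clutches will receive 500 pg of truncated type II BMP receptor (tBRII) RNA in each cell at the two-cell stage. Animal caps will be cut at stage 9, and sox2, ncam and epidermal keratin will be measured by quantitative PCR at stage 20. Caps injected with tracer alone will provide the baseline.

Marker expression cannot establish sufficiency by itself, because tBRII also suppresses Activin/Nodal signaling. At this dose, we expect to lose most phospho-Smad2 and only about half of phospho-Smad1/5/8. Since results vary among laboratories, interpretation will rest on our own measurements.

Sibling caps will be blotted for both phospho-Smads at stage 15, beside tracer-only controls. If phospho-Smad2 is too faint, every group will receive 50 pg of Smad2 RNA.

If only phospho-Smad1/5/8 falls, we will retain the dose and attribute neural induction to BMP inhibition. If phospho-Smad2 also falls, we will titrate downward against both readouts, accepting only doses that spare it. Such a dose may not exist.

Failing that, we will switch to 20 µM dorsomorphin and verify that it lowers phospho-Smad1/5/8 while largely sparing phospho-Smad2. We will not escalate to 30 µM, which reduces Smad2 activity.

We will conclude sufficiency only if neural markers rise under a verified selective treatment. Induction with both signals reduced will be reported as the result of dual inhibition.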